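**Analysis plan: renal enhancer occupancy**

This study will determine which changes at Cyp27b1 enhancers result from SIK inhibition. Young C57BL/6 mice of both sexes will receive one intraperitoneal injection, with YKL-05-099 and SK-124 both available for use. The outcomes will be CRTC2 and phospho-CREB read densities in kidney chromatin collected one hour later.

The customary analysis assigns every drug-versus-vehicle difference to the target, overlooking that YKL-05-099 elevates parathyroid hormone (PTH), the likely cause of its severalfold phospho-CREB increase. SK-124 recruits CRTC2 without elevating either and will supply our primary comparison.

Because laboratories report differing results, we will measure PTH at 0.5, 1 and 3 hours, including harvest, against time-matched vehicles. Each drug's normalized read density will be divided by its own vehicle's. Only changes also present without a PTH increase will be attributed to SIK inhibition.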